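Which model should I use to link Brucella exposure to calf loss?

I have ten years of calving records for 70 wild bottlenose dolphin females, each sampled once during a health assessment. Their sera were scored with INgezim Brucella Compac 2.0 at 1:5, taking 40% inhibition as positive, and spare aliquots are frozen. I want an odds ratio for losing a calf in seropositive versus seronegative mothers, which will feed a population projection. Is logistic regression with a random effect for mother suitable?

Best answer: That model is reasonable, but your exposure column needs remeasuring first. The 1:5 dilution is meant for livestock, and it can label something like a fifth to a quarter of unexposed dolphins positive. The assay counts any interference with its antibody as inhibition, and concentrated serum probably adds nonspecific or cross-reactive blocking. Mixing unexposed mothers into the exposed group will tend to pull your odds ratio towards one, while inflating the prevalence in your projection.

Retest the aliquots at 1:20, which is 5 µL serum plus 95 µL diluent in each well, leaving the threshold at 40%. Further dilution is no safer, because true positives begin to disappear around 1:40.

To confirm this in your lab, first gather sera from culture-confirmed dolphins and from dozens of dolphins in human care that have tested negative before, never met wild animals and never shown compatible disease. Wild or stranded animals of unknown status will not do as negatives.

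Next, assay both groups in duplicate at 1:5, 1:10, 1:20 and 1:40. Convert optical densities (OD) to percent inhibition with 100 × (1 − sample OD / negative control OD), and graph the groups by dilution. Rule out every dilution that flags a known negative, then adopt the remaining one that recognises the most infected dolphins. Where possible, try it on reference sera that played no part in the choice, and report sensitivity and specificity with confidence intervals.

Now reclassify the mothers and fit your regression. Repeat the analysis and projection across plausible test error rates, because 1:20 is provisional, supported by few confirmed cases, and may miss early or weak responses. Avoid filtering positives through Rose Bengal, which misses some infected dolphins. Finally, describe your predictor as exposure, since demonstrating infection takes culture and PCR.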